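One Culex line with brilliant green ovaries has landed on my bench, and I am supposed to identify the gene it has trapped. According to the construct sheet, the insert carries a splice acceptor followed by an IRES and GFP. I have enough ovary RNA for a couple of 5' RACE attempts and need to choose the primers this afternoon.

Brightness does not prove that the intended acceptor is used. Splicing could jump to a cryptic site just before GFP, deleting the IRES and any primer sites ahead of it. I cannot predict that here, so I will put all three antisense primers inside GFP, which must survive. Measured from its start codon, they go at 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. I will sequence products however short, read upstream until the cassette match stops, and take my junction from that evidence.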